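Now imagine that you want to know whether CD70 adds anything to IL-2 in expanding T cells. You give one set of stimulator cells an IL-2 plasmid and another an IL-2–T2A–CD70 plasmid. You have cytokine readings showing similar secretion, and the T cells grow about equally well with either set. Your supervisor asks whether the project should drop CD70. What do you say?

Say yes, and you may be dismissing a signal the T cells never received. CD70 is a type II membrane protein. Put one behind a secreted protein and 2A, and its display can collapse while cytokine output looks healthy. So rebuild with CD70 first, then T2A, then IL-2 with its signal peptide. That leaves extra residues on CD70's exposed end, but reaching the surface matters more. We know this only for 4-1BBL and IL-12, so stain intact cells carrying each order and recheck secretion. Once both proteins are present, repeat your expansion experiment.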